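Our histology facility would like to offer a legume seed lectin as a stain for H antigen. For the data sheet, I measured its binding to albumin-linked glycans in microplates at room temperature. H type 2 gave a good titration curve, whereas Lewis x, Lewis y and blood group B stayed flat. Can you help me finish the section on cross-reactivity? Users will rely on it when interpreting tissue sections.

Run every glycan on polyacrylamide alongside its albumin version before you rule out any cross-reaction. Products differ in linker, core sugars, loading and adsorption, so a lectin may ignore one conjugate yet stain that same epitope in tissue. Even a confirmed coating cannot exclude this. The direct evidence is limited and gives no reason to regard albumin as the safer choice.

Choose products that include the precursor chain where possible. Apply both forms and the unconjugated carriers at roughly 10 µg/ml, verify coating, and run lectin dilutions at room temperature and 4°C. Correct each reading with its own carrier blank, and rank glycans only within a series. Check any signal by competition with soluble conjugate, beginning around 400 µg/ml, using an inactive conjugate for comparison.

Next, stain cells transfected with the relevant glycosyltransferases beside empty-vector cells, which offers corroboration under natural presentation.

On the sheet, list every confirmed interaction with its carrier and temperature. Reserve "no detectable binding" for well-controlled negatives in all four conditions. Mark negatives as unresolved if only one form was available or the cells suggest binding.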